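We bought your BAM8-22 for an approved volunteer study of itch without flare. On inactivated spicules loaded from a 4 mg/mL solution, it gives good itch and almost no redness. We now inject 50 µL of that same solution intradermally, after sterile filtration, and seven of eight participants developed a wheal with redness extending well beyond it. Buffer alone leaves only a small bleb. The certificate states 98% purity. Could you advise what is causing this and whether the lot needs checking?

The likeliest cause is mast cell activation from too high a dose, rather than a faulty lot. A spicule-loading solution is about 100 times too concentrated for injection. Your injection delivers 200 µg at about 2 mM, whereas spicules leave a tiny amount near the epidermal nerve endings. BAM8-22 produces itch through MRGPRX1, but at high concentrations it can also activate MRGPRX2 on dermal mast cells, releasing histamine.

Please pause injections at this dose and report the reactions as your protocol requires. The simplest fix is to return to spicules. If you need injections, seek approval for an ascending pilot up to 0.04 mg/mL (about 20 µM, or 2 µg in 50 µL) in synthetic interstitial fluid at pH 7.4, alongside vehicle, and choose the lowest dose giving reliable itch. At that concentration, expect itch without widespread flare in healthy forearm skin, though a small local pink spot may remain. Use low-binding tubes and filters, as losses matter after dilution. Suppression of the wheal by an approved antihistamine pretreatment would support histamine release.

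A less likely contributor is acidity from residual trifluoroacetate, which your buffer control would miss, so measure the final solution's pH. Endotoxin is not excluded by 98% purity or sterile filtration, but typically causes tender redness over hours rather than a prompt wheal.

The lot needs investigating if wheals persist at low doses or reactions are delayed. In that case, send us the lot number and preparation details and retain an aliquot for identity and endotoxin testing. Please also have your pharmacy confirm that the grade is suitable for injection.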